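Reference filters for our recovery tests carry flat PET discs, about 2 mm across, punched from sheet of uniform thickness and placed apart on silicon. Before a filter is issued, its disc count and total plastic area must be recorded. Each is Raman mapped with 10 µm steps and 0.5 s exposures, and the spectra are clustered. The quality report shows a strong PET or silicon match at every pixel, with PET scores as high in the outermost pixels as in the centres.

The usual approach is to count polymer regions and sum their pixels, which reads low when weak spectra at edges or on small fragments go unassigned. Such samples need outlines from a validated optical image and one longer central spectrum per particle. Reports of that loss vary between labs, and an optical overlay will reveal it in a doubtful sample.

These discs keep their signal right to the boundary, and no pixels are unassigned, so use the map directly.

1. Select the PET cluster. Its library matches already establish identity, so further spectra are unnecessary.
2. Count its connected regions. The discs lie apart and have no unassigned gaps, so each region is one disc.
3. Multiply the number of PET pixels by 100 µm² to obtain the total area. Each disc spans about 200 steps, so rounding at the boundary has little effect.
4. Record both values without adjustment, and file the quality report with them. It shows later users why the map was sufficient.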